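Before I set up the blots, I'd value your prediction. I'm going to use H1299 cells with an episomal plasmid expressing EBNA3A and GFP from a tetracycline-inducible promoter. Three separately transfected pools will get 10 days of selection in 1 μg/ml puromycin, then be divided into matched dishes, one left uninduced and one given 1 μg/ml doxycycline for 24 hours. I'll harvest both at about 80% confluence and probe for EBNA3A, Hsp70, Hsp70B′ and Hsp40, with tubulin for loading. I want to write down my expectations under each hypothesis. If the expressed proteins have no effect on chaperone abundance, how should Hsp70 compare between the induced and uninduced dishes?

In a tetracycline-inducible system, doxycycline binds an engineered regulator that controls the plasmid's promoter. Hsp70 induction runs through a separate switch, HSF1, which responds when unfolded proteins accumulate in the cytosol or nucleus. Since you split each pool after selection, both dishes share the same history of transfection and puromycin, and you harvest them at the same density. That leaves the induced proteins and the doxycycline as the only differences.

Could doxycycline raise Hsp70 by itself? It would have to disturb protein folding enough to activate HSF1. It can slow mitochondrial translation, particularly at higher doses or over several days, but 1 μg/ml for 24 hours is a mild, routine exposure, and that effect is a long way from a cytosolic heat-shock response. I wouldn't expect it to move the band noticeably.

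So if the expressed proteins have no effect, Hsp70 should be about the same in both dishes. Write down an induced-to-uninduced ratio near 1 after normalising to tubulin, with ordinary blot scatter and no consistent direction across the three pools. Expect a clear band in both lanes, because tumour lines such as H1299 make a good deal of Hsp70 at rest. Hsp40 should also match, and Hsp70B′, which is strictly stress-inducible, should stay faint or undetectable. Only EBNA3A should rise sharply with doxycycline.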